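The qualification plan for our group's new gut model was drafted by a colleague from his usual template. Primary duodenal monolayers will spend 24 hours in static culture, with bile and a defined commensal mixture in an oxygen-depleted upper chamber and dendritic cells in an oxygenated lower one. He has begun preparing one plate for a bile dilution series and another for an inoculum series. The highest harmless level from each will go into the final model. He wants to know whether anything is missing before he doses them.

Clearing each ingredient separately is standard practice, but it assumes that their harms add up, and here they can offset each other. Fasted-state bile can be lethal to sterile hypoxic cells. Commensals without bile can multiply a few hundredfold in a day and breach the barrier. A monolayer given both may stay healthy, and neither of his plates would show it.

The plan should be rewritten around that combined condition.

First, assemble the pilot with dendritic cells, the inoculum he actually intends to use and the final oxygen arrangement. Lay out replicate wells at 0, 2, 4 and 8 mM bile salts, with one part phosphatidylcholine to four parts bile salt, and inoculate half at each dose. Keep extra sterile wells at 0 and 4 mM in air to separate out the role of oxygen.

Second, stain for live and dead cells, since actin staining can make a dead layer look sound. Calculate Lucifer Yellow permeability as basal volume × basal concentration / (area × time × apical concentration). Collect basal medium for cytokines, and follow each strain by viability qPCR.

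Third, and most importantly, change the acceptance rule. Only the combined wells must match hypoxic wells lacking both bile and bacteria, within margins drawn from replicate scatter. Injury from either ingredient alone disqualifies nothing. If a combined well is injured, confirm that its inoculation worked.

Finally, adopt the acceptable dose nearest the fasting level of about 4 mM. An untested safety reduction could release bacterial growth. Loss of a bile-sensitive strain matters only if the project depends on it.

He should not expect protection to extend to about 12 mM. Its mechanism is unsettled and it has been little tested, so the same layout should be rerun for a new donor or consortium, especially a strongly deconjugating one, and for flow or longer exposures.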